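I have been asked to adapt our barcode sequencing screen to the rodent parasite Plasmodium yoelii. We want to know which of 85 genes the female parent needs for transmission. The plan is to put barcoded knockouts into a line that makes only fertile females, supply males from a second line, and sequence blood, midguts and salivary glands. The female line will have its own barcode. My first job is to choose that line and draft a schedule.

Most people would take any male-sterile line that grows well in blood and start screening. But neither property tells me what its mutation does after fertilization. In P. berghei crosses to Δnek4, the Δmap2 barcode holds at 50% in blood yet runs low and erratic in oocysts and sporozoites, possibly through defective sporozoite development. Δhap2 is the better choice there. That evidence is thin and may not transfer to my species, so I need my own check.

First, I'll start with Δhap2 and take a pilot cross all the way to glands.

Second, I'll collect blood from day 5 after transfection, once selection has removed parasites without a target barcode. Midguts follow around day 12 after feeding and glands at day 21 in P. berghei, so I'll adjust for P. yoelii's faster development.

Third, I'll compute background reads/(background + target reads) for every replicate and stage. With exactly one barcode of each kind per mutant, I expect one half. If mosquito values sink or scatter beyond the blood replicates, I'll replace the female line.

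Fourth, I'll plan three pools of about 30 mutants, each with four replicates of about 50 mosquitoes. That assumes a bottleneck near 20 oocysts per mosquito, which I'll verify. I'll minimize mouse passages and distrust anything starting under about 1%.

Fifth, I'll divide each target's frequency in midguts and glands by its frequency in the blood those mosquitoes ate. Background reads stay out of these denominators, so their loss cannot inflate every target. Genetic interactions would still remain.

Finally, I'll check that known transmission mutants are depleted, run the pools in wild-type parasites to expose background interactions in blood, and confirm hits with clones.

I mustn't call unchanged genes dispensable, since the male's intact allele can rescue them after fertilization. Also, midgut DNA can look normal when no sporozoites form, so I need the glands every time.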